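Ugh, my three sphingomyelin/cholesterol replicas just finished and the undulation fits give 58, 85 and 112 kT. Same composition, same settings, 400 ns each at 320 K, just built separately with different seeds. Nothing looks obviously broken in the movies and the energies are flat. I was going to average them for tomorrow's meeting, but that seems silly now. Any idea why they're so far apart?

Most likely they haven't converged. Sphingomyelin/cholesterol is highly ordered at 320 K, so each build can remember its starting packing for microseconds, even with flat energies. I'd check these in order:

1. The replicas may have different packing. Compare area per lipid, tail order, lateral diffusion and cholesterol distribution, including leaflet counts. Look for gel-like patches in the stiffest. Drift or persistent offsets call for longer equilibration.

2. The longest waves may be undersampled. Drop the first 100 ns and fit each remaining 100 ns block. If one replica swings as widely as the three differ, you need more sampling.

3. The fits may be fragile. Stiff membranes undulate so little that tilt and protrusions easily contaminate the signal. Overlay q⁴S(q) for all three, and if the lowest modes agree, refit over one common low-q window.

For tomorrow, show all three values and say "roughly 60 to 110 kT, not yet converged." The mean of 85 kT with a standard deviation of 27 is fine alongside them.

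Then extend each to 1 to 2 µs. If structural differences persist, anneal at about 345 K for 100 to 200 ns, cool gradually and re-equilibrate. A real-space splay analysis makes a useful cross-check because it relies less on slow undulations.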